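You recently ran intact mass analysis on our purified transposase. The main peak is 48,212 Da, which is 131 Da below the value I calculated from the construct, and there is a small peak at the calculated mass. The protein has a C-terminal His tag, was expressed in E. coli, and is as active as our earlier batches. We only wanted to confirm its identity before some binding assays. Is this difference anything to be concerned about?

No, this is almost certainly loss of the initiator methionine, which removes 131.2 Da. E. coli methionine aminopeptidase routinely clips it off, and the small peak at the calculated mass is the fraction that escaped processing, as is common with overexpression. Your tag is on the C-terminus, so it is unaffected.

You can check by looking at the second residue in your construct. Removal is expected when it is small (Ala, Gly, Ser, Pro, Cys, Thr or Val), with Thr and Val often giving partial processing.

The result confirms the protein's identity, and with normal activity there is no reason to repurify or separate the two forms. The 0.3% mass difference is negligible for your concentrations, and the extinction coefficient at 280 nm is unchanged. Record both masses for comparison with future batches and go ahead with the binding assays.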